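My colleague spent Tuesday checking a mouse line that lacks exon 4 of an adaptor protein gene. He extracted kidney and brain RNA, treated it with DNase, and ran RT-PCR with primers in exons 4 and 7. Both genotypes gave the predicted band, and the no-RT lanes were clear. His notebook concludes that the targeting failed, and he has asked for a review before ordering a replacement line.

The order should wait, because a successful knockout can produce this gel. The gene may have a retrocopy, a spliced mRNA inserted elsewhere as DNA, which would keep exons 4 and 7 after targeting. If transcribed, it supplies a product of the same size, as occurs in Rap1a knockouts. His DNase step and controls were sensible, but neither addresses that RNA.

He should first search the reference and alternative mouse assemblies with the spliced sequence, including matches inside other genes' introns. After aligning any copies, he should pick an enzyme that cuts only the parental amplicon and run both genotypes with and without digestion. Pure parental product will show whether cutting is complete, although heteroduplexes in mixed samples can still resist it.

Fragments in the wild type and none in the mutant would show that the intact parental transcript is gone. Sequencing several clones from the mutant band would then identify its source. Only if the sequence is truly parental should he pursue contamination, a genotyping mistake or incomplete deletion.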